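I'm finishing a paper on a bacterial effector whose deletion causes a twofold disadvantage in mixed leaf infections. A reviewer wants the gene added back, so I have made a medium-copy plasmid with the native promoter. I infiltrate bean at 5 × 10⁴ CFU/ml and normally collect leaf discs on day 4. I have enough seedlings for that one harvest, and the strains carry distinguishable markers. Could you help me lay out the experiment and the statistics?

A day 4 result alone could tell your reviewer that complementation failed when the construct actually works. Even with a native promoter, rescue may be invisible then, missing or partial after a week, and apparently complete only around two weeks. Your most useful change is to sow more plants.

1. Plan for days 4, 7 and 14, and record day 14 as primary before you start. Check against a wild-type growth curve that these represent rapid growth, the beginning of the plateau and the late plateau with symptoms. The delay has been examined in very few mutants and remains unexplained, so your gene may differ.

2. Stay with your promoter. Moderate constitutive expression is not a dependable fix, and strong expression can harm wild type itself.

3. Prepare two 1:1 inocula, one of deletion plus wild type and one of complemented strain plus wild type. Collect at least three replicates of each per date, and perform the experiment three times. Should the deletion catch up by day 14, judge rescue on a date when it is still behind.

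4. Add an empty-vector competition, and check recovered colonies for the plasmid. Measure plasmid loss before letting it shorten your experiment.

5. Calculate each competitive index by dividing the test/wild-type ratio in the discs by that in the inoculum. Run the statistics on log values.

6. For each date, ask whether the complemented index significantly exceeds the deletion's. If it does not, report no detectable rescue. If it does, report partial rescue when it is below 1, or consistency with full rescue when it cannot be distinguished from 1. Show confidence intervals so the reviewer can judge precision.

7. If late rescue is also missing, compete wild type with and without the construct in leaves and rich broth. A penalty in broth suggests general burden or toxicity, whereas one restricted to leaves suggests an infection-specific effect. Then try a single chromosomal copy, and see whether independently made deletions share the phenotype.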